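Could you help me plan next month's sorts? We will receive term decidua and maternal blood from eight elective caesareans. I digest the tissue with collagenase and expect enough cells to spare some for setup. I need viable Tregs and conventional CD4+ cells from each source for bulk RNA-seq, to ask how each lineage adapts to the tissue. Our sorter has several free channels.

Give one of those channels to CD26. A proportion of decidual Tregs are CD127-positive, so copying your blood gates could remove part of the adaptation you hope to see.

1. Within live decidual CD4+ T cells, collect CD25-high CD26-low events as Tregs, whatever their CD127 level.
2. Leave a buffer below that gate and collect CD25-low/intermediate events as conventional cells. Do not filter on PD-1, TIGIT or CD127. Expression evidence suggests that PD-1-high FOXP3-negative cells are conventional effectors, so they belong here.
3. From blood, collect the standard CD25-high CD127-low and CD25-low CD127-positive fractions.
4. Because other groups have had mixed results, verify the tissue gates on your first few donors. Surface-stain identically digested spare cells, fix them, and add FOXP3 and Helios antibodies. For both the CD26 and CD127 gates, divide gated double-positive cells by all gated cells for purity, and by all double-positive CD4+ cells for recovery. Weigh both when placing boundaries.
5. Restain a portion of each sorted fraction, and allow for some conventional transcripts in the Treg libraries.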